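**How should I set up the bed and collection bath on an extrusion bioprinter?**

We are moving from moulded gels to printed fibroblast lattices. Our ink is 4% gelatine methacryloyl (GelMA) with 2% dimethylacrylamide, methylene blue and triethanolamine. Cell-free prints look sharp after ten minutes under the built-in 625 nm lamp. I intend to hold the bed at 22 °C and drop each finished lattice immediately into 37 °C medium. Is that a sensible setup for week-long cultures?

Run both at 4 °C. A freshly set lattice can still hold most of its dimethylacrylamide as free monomer, which is much more toxic when warm. Your bath would heat the cells before it escaped.

Print and illuminate cold, soak twice for ten minutes in about sixty gel volumes of cold medium, and warm only in fresh medium. Using 3% GelMA eases cold extrusion but slows curing, so verify that blank lattices withstand an hour at 37 °C. Prechilling stiffens some GelMA inks, so standardise cooling time and measure the modulus.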